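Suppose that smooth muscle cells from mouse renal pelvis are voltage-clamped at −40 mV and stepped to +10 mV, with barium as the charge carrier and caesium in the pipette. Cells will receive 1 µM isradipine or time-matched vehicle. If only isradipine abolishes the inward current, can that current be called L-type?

Spontaneous rundown would also appear with vehicle, so it cannot explain this outcome. The design does resemble a risky one, in which everything a reagent removes is assigned to its nominal target. Catalase, for example, overstates peroxide's role in honey by also weakening a second antibacterial ingredient.

That error requires a second susceptible contributor to be active. In intact pelvis, T-type channels may supply one: 1 µM isradipine, which also inhibits them, abolishes detectable waves that nicardipine spares. Wave experiments therefore need several blockers across concentrations.

Here, however, holding at −40 mV inactivates T-type channels before the drug arrives, and the clamp controls voltage throughout. Subtract the isradipine trace from the baseline trace as usual, and report the difference as L-type current.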